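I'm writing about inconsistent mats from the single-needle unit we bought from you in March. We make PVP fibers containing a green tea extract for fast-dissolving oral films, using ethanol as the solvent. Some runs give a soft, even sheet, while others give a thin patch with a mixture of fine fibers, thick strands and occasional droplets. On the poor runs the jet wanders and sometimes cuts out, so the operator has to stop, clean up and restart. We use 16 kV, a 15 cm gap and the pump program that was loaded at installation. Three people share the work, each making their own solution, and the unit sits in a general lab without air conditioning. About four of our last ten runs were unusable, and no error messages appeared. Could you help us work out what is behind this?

The likeliest cause is changing humidity, because PVP absorbs moisture and often spins poorly above about 50% RH. Please put a hygrometer in the chamber and aim for 30 to 40%, using a dehumidifier or dry air while maintaining ventilation.

Next come differences between solutions. Agree on one weighed recipe with the same PVP grade, dry powder, absolute ethanol and mixing time. Remove undissolved extract, which can block the needle, and keep bottles capped. Also confirm that everyone's syringe matches the diameter in the pump program.

To separate these, compare your ten runs against operator and local weather, then spin all three operators' solutions in one session. If only one fails, suspect preparation. If all fail until you dry the air, it's humidity. Should problems persist, send us a jet video so we can investigate the grounding and voltage supply.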